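To learn whether one mutation worsens another, yeast geneticists combine them and compare growth. One mutant cell-cycle protein reportedly aggravates defects in finishing mitosis when it carries a detection tag, yet relieves them without it. Nobody knows why.

Biochemists test whether two bacterial shell proteins associate by tagging them and purifying them together. Tags on both C-termini weaken the signal, probably partly through cleavage of one partner. In each case, the means of detection influences the answer.

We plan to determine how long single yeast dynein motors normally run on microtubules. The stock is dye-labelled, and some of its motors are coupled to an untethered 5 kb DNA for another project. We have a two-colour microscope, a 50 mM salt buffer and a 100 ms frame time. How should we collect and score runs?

Some of these molecules would represent the native protein while carrying something much larger than themselves. Such additions can obstruct contacts or favour extra ones.

The DNA is our tag, and run duration is our interaction readout. For kinesin-1, limited evidence indicates that 3 kb of trailing DNA adds roughly 35–50% to runs despite negligible drag, probably by slowing escape enough for unseen rebinding. Suspect an overestimate for dynein too, without assuming its size. Relocating the attachment would not speed diffusion, so compare its presence and absence.

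1. Label the DNA in the second colour, and check that it does not stick to microtubules alone.
2. Record long enough to capture runs even if their mean doubles.
3. Fit DNA-bearing and DNA-free runs separately, using the same minimum duration, and bootstrap the ratio.
4. Report the DNA-free mean as dynein's run duration.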